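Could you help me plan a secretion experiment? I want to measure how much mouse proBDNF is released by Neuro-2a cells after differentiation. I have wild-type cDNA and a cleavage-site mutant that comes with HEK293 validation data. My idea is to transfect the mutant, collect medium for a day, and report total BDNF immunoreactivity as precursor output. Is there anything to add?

People usually validate such a mutant once and trust it everywhere, but a new host may behave differently. The known case is human GDF15 R193A, which curbs processing in SW480, HCT116 and LoVo while Caco-2 still gives a mature-sized band. Whether your mutant behaves similarly needs checking. Put C-terminally tagged wild type and mutant into Neuro-2a, and probe both media for the tag on one reducing blot. Should the mutant also give mature-sized protein, first try searching the entire precursor for candidate backup sites. Report the total as precursor only if that band is negligible.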